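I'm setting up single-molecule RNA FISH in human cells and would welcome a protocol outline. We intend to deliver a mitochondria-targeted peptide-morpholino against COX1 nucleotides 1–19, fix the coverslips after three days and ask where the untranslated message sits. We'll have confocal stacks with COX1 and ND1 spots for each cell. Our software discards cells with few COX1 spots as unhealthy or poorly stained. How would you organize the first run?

Turn off that filter, because it could discard your best-silenced cells. Besides stopping translation, this conjugate causes a fast, large loss of COX1 mRNA. That is known from a single human line, so check for it in yours before interpreting locations.

1. Fix at 24 hours and add an earlier time. In that line, other mitochondrial messages remain level for about two days but slip slightly by the third. Within the early window, ND1 is a reasonable guide to staining quality.
2. Prepare three groups: your blocker, a conjugate against internal nucleotides 181–199 and peptide alone. Begin at 2 µM with 2 µM Endo-Porter, then titrate, matching Endo-Porter across groups.
3. Label sister cultures with [35S]methionine while emetine suppresses cytosolic translation. The COX1 block can be seen by three hours, and you should also confirm it at fixation. Spot counts cannot tell you whether protein is being made.
4. Measure abundance by RT-qPCR on DNase-treated RNA, using both nuclear and untargeted mitochondrial references. Keep amplicons and FISH probes clear of the morpholino sites.
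5. If you want a thiamphenicol group, first measure what the drug does to COX1 mRNA in your cells, alone and with the blocker. Findings with ribosome inhibitors vary from lab to lab, and plentiful spots after drug treatment would not by themselves make the morpholino result an artifact.

Be careful about mechanism when you write this up. The message might need translation to survive, but covering its 5′ end might instead disturb processing or dislodge a protective protein. The internal control cannot separate these possibilities.

If COX1 is still synthesized, adjust the dose or redesign within nucleotides 1–42. If untargeted RNAs drop too, examine toxicity and mitochondrial DNA. If synthesis falls selectively, with or without COX1 RNA loss, go ahead with imaging, keep the sparse cells and report spot number alongside position.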